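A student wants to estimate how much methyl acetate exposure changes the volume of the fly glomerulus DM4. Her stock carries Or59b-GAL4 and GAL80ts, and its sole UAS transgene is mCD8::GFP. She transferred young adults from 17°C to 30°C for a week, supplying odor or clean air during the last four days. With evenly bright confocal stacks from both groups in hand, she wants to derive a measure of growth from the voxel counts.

Begin with how the image arises. Warming inactivates GAL80ts, GAL4 drives GFP, and GFP marks the axon membranes. An outline enclosing N voxels, each of volume v, therefore gives V = N × v.

We can represent this volume as V = B × G × H, where B is baseline size, G is the fold change caused by odor, and H describes any distortion from transgene-induced injury. Volume alone cannot distinguish G from H.

H becomes a concern when the neurons express tetanus toxin light chain, which can injure axons, especially with youth and strong induction. One then pushes H toward 1 by aging adults about eight days at 17°C and limiting induction to around four days at 27.5°C.

In this stock, warming switches on only GFP. With no toxin present, H can be taken as 1, and the week at 30°C is appropriate for obtaining bright labeling.

For air-exposed flies, G is 1 by definition, so their median estimates B. She should outline blind, calculate G = V / median(V in air) for each fly, and compare the groups as usual.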